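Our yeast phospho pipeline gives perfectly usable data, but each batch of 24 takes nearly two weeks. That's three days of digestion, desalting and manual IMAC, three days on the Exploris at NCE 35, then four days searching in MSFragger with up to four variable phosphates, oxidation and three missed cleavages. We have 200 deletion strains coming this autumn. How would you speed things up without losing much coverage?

Start with the search, since four days is excessive for yeast.

1. Allow three phosphates and two missed cleavages, and run from an SSD with ample RAM. Most phosphates fall off at NCE 35, so try replacing variable phosphate with labile STY offsets (0, 79.96633, 159.93266, 239.89899; fragment remainder −18.01056), localising in PTMProphet's lability mode. Expect more matches, but compare run time and localised sites on a few existing files.
2. Move to 96-well digestion and desalting with magnetic Fe-IMAC beads, which should take about two days per plate.
3. Test NCE 28 to 30 (keep 35 if you use TMT), trying both searches, since the labile advantage shrinks at lower energy. Better spectra may help offset a shorter gradient.
4. Pilot 45 to 60 minute DIA runs, which could halve instrument time. TMTpro is the alternative if you can afford the reagents.

Overlap preparation, acquisition and searching so the Exploris never waits. Randomise strains across plates, with wild-type controls and a pooled QC on each.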